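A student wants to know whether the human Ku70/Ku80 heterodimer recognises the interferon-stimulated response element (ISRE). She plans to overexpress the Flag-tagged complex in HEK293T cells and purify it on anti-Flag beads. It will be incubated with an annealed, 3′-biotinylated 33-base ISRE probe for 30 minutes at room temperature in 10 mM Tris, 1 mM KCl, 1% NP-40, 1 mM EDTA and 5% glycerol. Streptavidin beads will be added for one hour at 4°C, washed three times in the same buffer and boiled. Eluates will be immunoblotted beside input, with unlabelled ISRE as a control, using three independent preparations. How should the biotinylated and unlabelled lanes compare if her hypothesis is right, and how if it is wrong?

The probe pull-down was developed for transcription factors that read a base sequence and bind other DNA much more weakly. It relies on the rest of the probe, including its ends, being fairly inert. Ku lacks that property. It is a ring that threads onto double-stranded DNA ends with roughly nanomolar or tighter affinity, almost regardless of sequence, and 33 base pairs gives it ample room. A 3′ biotin is unlikely to stop it, particularly as Ku meets the probe before streptavidin is added. End binding alone should give a strong band.

You might also wonder about protein sticking to biotin or the beads in only 1 mM KCl. Direct biotin binding is unlikely, and the unlabelled lane would reveal sticking to beads. Low salt does favour general binding to bead-bound DNA, which that lane cannot reveal because unlabelled DNA is never captured. Raising the salt would reduce this background, but Ku would still load onto ends.

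She should therefore expect the same result whether she is right or wrong: strong Ku in the biotinylated lane and little or none in the unlabelled lane. If she uses excess unlabelled ISRE as a competitor, the band will weaken in either case too. To test recognition, she should compare ISRE with mutated and scrambled probes of identical length and ends, in about 100–150 mM salt, and titrate each as a competitor. Ideally she would also use minicircles, or block both ends before adding Ku. Only a preference for intact ISRE would support her hypothesis, and I expect similar binding to all the linear probes.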